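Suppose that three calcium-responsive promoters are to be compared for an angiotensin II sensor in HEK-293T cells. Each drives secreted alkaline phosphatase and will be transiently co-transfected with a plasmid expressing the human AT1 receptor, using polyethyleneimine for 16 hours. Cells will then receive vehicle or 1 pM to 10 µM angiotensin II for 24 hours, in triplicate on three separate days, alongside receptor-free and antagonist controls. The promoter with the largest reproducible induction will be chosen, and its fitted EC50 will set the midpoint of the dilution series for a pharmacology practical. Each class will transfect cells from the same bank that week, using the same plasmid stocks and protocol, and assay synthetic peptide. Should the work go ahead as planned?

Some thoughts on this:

Angiotensin II acts on AT1 at around a nanomolar, and the range from 1 pM to 10 µM extends three orders of magnitude below that and four above. Even if a promoter shifted the response thirtyfold either way, both plateaus should be covered, so I expect a well-defined fit.

The EC50 will depend on receptor abundance, because overexpression and amplification let partial occupancy give a full response. That would matter if the number were treated as a binding constant or transferred to another cell system. Here it only centres a dilution series for the same cell bank, plasmids and protocol. If student transfections moved it threefold, that would be half a log unit within a series normally spanning several, and the classes would still see a sigmoid curve.

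Peptide loss over 24 hours could also shift the curve, since cells and any serum contribute peptidases. If average exposure were a third of the nominal dose, the apparent EC50 would rise about threefold. But the classes will incubate synthetic peptide under the same conditions, so that loss is already built into the value they need.

Could noise or background select the wrong promoter? Comparing induced wells with vehicle wells from the same transfection cancels much of the variation in delivery. With day-to-day scatter of perhaps 25 percent, three days give a standard error near 15 percent, enough to distinguish a twofold difference in induction. Promoters much closer than that would serve a practical about equally well. A leaky promoter will show itself in the vehicle wells, while the receptor-free and antagonist controls will reveal any response that bypasses AT1.

Yes, the work should go ahead as planned. The promoter and midpoint are being chosen under the conditions in which they will be used, and I am confident that the likely variation is small compared with the width of the dilution series.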